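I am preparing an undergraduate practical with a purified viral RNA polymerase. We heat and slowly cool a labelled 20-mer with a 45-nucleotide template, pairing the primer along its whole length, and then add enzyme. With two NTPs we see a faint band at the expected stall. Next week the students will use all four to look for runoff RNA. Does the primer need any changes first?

Keep your primer. Adding an NTP can erase extension when a primer has only a few matches to a template end held rigidly by the enzyme, and pairs past the base in the incoming nucleotide site. The matching NTP then probably outcompetes it. Your primer arrives in a preannealed, twenty-base-pair duplex, so that situation does not arise and ordinary design by duplex stability applies. Run a time course with all four NTPs, include a no-enzyme lane and size markers, and choose an incubation that gives the students a clear runoff band.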